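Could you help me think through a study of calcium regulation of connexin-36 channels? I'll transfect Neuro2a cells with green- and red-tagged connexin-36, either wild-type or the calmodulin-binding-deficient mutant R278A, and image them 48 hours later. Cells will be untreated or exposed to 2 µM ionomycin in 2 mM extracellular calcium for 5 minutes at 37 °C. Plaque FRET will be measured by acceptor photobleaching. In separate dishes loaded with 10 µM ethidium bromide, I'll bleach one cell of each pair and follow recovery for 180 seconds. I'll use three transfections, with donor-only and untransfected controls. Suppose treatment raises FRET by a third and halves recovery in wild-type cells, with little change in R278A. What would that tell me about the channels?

Acceptor photobleaching measures the fraction of donor excitation transferred to acceptors within roughly 10 nm, so it reports tag proximity and orientation, largely regardless of plaque area. Dye recovery depends on the number of channels joining the cells and how readily each passes dye.

Could ionomycin simply be shrinking or removing plaques? To halve recovery, it would have to remove roughly half the working channels within minutes, whereas connexin turnover generally takes hours and calcium gating takes seconds to minutes. A smaller plaque would not in itself give higher FRET, and nonspecific damage should also affect R278A, which gets the same treatment. Plaque loss is therefore an unlikely explanation.

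Your result would indicate that raising calcium rearranges connexin-36 within plaques, bringing the tags closer or into a more favourable orientation, and reduces dye passage through the junction, consistent with channel closure. The weak response of R278A argues that both effects depend on calmodulin binding. Together, these support calcium-calmodulin gating accompanied by a change in channel conformation or packing.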